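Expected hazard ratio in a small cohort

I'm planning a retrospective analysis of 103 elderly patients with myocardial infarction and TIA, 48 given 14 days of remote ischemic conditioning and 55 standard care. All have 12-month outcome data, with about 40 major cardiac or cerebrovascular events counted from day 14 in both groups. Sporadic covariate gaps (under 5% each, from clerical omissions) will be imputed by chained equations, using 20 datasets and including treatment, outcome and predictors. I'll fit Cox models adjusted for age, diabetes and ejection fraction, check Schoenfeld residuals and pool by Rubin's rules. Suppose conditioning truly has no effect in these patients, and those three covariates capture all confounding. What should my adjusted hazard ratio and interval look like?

I first ask whether the imputation could manufacture a treatment effect. The gaps are clerical, so they are plausibly random, and they affect at most about five patients per covariate. Treatment and outcome are fully observed. Including both in the imputation model preserves their relationships with the covariates, and Rubin's rules carry the added uncertainty into the interval. To shift the hazard ratio materially, those few values would have to be badly wrong in a way that favoured one group, which is unlikely. I would represent the outcome by the event indicator and the Nelson–Aalen cumulative hazard.

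Next I consider what the 14-day course does besides delivering treatment. Patients must survive to finish it, which could give the conditioning group guaranteed event-free time. Counting from day 14 in both groups, among patients still at risk then, removes that advantage.

Finally, I check whether the model asks too much of the data. Forty events for four coefficients is modest but workable, and any small-sample bias should be minor beside the sampling error. With the groups split 48 to 55, the standard error of the log hazard ratio is roughly one over the square root of 40 × 0.47 × 0.53, or 0.32. Adjustment and imputation might raise it to about 0.33–0.35, and somewhat more if the covariates strongly predict treatment.

With no true effect and no residual confounding, I expect an adjusted hazard ratio centred on 1, with a 95% interval of roughly 0.5 to 2 if the estimate lands at 1. Your particular estimate will fall between about 0.7 and 1.4 two times in three, and its interval should include 1 about 95% of the time. That would be the correct null result, although too imprecise to exclude a clinically important benefit or harm.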